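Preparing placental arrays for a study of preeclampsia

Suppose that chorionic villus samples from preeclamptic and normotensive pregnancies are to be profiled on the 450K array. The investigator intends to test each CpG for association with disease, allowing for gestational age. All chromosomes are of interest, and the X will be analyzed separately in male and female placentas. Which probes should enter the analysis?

Most people would begin by applying a familiar exclusion list and seeing whether a reasonable share of the array disappears. That share is dominated by autosomes and cannot be trusted to describe the X. The Chen 2013 polymorphic list, for example, flags nothing on either sex chromosome. X probes affected by genetic variants therefore survive it, and a difference in genotype between the groups can resemble a difference in methylation.

Other lists flag from about 50 to 180 X probes. The age of the underlying SNP database is the likeliest explanation for the spread, though differing definitions or omission of the sex chromosomes may play a part. Choose a list as follows.

1. Record its SNP reference and allele frequency threshold. A count alone is insufficient, since the older Price 2013 list reaches a respectable total while admitting variants of any frequency. Equal totals need not represent the same probes.
2. Join the list to the 450K manifest by probe ID and tabulate the entries by chromosome. This is the essential step. Read a zero on the X as an absence of screening.
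3. Compare the X count with the roughly 150–180 expected from a recent annotation at minor allele frequencies above 1%. This range has not been established for references later than dbSNP147.
4. Disregard a sparse Y count, because even recent lists contain fewer than ten Y probes.
5. Remove cross-reactive probes across the array as usual. The Chen, Price and Zhou cross-reactive lists each include about a thousand X probes and 150 Y probes.
6. If the cohort is large, or its ancestry is poorly represented in SNP databases, consider screening the fluorescence intensities with UMtools. Recent lists can still miss variants.

Retain a polymorphic list whose reference is recent and whose X count is near the expected range. If the reference is old, or the count is zero or a few dozen, replace or supplement it with an annotation such as Zhou 2017, and tabulate again before testing the X for preeclampsia associations.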